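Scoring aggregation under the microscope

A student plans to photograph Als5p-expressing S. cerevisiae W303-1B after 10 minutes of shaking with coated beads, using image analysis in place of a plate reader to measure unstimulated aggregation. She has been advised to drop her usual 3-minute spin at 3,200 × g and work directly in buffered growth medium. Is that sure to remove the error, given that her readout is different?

Yes, it avoids the increase caused by pelleting. One spin with gentle resuspension raises initial adhesion and aggregation in these cells about 1.7-fold, even when they return to the same medium. The change is in the sample, so switching to a camera offers no escape from it. Shear may cluster the adhesins into stronger patches, or the pellet may leave persistent clumps. The remedy holds either way, because the step responsible never takes place. Vortexing also activates the cells, so transfer them by gentle pipetting.

The student should grow her yeast to an OD of at least 1.0 in selective synthetic medium with the required supplements, 2% galactose and 50 mM MOPS at pH 5.5. Each 1 ml aliquot receives one denatured-BSA bead per ten cells and is shaken for 10 minutes at 170 rpm and 24°C. She should then photograph triplicates from at least two cultures and use the aggregate sizes in these never-centrifuged samples as her baseline.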